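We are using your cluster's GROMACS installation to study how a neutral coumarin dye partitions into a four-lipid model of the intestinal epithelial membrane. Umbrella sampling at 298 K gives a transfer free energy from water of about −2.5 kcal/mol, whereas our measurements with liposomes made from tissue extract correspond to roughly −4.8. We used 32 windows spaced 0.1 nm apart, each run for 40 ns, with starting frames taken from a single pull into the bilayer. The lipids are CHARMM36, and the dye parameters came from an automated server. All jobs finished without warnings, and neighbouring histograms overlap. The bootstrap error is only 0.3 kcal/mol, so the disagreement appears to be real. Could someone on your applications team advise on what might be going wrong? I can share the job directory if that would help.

The likeliest cause is the automated dye parameters. Calculate the octanol/water transfer free energy and compare it with experimental logP. Your gap is about 1.7 log units, so a similar shortfall would implicate them. Refit the charges and poorly assigned dihedrals with FFParam or ffTK, particularly where CGenFF penalties exceed 50.

Next comes sampling, since overlap and bootstrapping can miss slow reorientation and memory of the pull. Compare profiles from each half of your windows, then seed new ones from an outward pull. If they differ, extend to 100 ns or more. Also confirm a plateau in water, as 3.1 nm from the centre is probably too short. I'd go to 4 nm.

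If both pass, check that the two values share a standard state, then measure partitioning into liposomes of your four lipids to test composition. Please do send the directory, including the server output.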